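What should a negative control leave out? In flow cytometry, it often omits certain antibodies altogether. But mast cells in mouse marrow cultures take up antibodies of any specificity, probably through their granules, and are then assigned to the wrong lineage. Only a matched, irrelevant antibody displays that background.

In fly behavior, overexpressing a protein in clock cells may move activity between day and night. Parental flies, which make no driven protein, suggest a specific function. Yet unrelated proteins can cause the same shift, possibly through the burden of making them.

In each case, omitting the entire agent hides what a similar one would have done.

Exercise

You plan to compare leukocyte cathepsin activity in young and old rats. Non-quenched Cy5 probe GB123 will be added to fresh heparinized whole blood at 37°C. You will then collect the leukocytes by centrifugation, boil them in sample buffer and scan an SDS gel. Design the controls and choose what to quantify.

Solution

The probe, like an antibody or an expressed protein, has properties beyond the one being tested. Its warhead supplies specificity, and blood without probe is the counterpart of the parental flies. Relying on that control could overstate activity, and turn unequal plasma carryover into an apparent effect of age.

Plasma matters because of a fact from serum-grown cultures. There, non-quenched Cy5 probes label albumin without using the warhead, and the signal persists through SDS-PAGE by an unknown mechanism. A strong band near 66 kDa appears with both GB123 and its inactive amide analog GB125, but only a weak one with quenched GB119. Suspect the same in rat blood, and test it.

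Split each sample four ways. Pretreat for an hour with 50 µM JPM-OEt inhibitor or 0.1% DMSO, then add GB123 or GB125, starting at 1 µM. Albumin, if labeled, should show in all four lanes. Compare ages using only individual bands that require the active probe and decline with inhibitor.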